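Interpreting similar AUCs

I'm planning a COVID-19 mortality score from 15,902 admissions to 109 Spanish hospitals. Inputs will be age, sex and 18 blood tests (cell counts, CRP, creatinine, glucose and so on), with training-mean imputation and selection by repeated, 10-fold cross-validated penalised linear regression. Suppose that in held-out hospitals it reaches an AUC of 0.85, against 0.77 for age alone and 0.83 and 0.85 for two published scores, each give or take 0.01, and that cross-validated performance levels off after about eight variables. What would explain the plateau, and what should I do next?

A penalised regression gains from a new variable only when it carries information that the others lack. Routine blood tests overlap heavily: urea and creatinine both reflect kidney function, while CRP and neutrophil counts both track inflammation. Once each main process is represented, further tests barely change how patients rank.

That redundancy is the likeliest explanation for your plateau. Age supplies much of the discrimination, and a few markers of acute illness lift it from 0.77 to 0.85. The published scores landing nearby suggests a practical limit for this kind of admission data, since death also depends on frailty, oxygenation, treatment and later events. You have matched the better score, and your 0.02 lead over the other needs a paired comparison in the same patients.

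Next, freeze the model at about eight variables, map its output to probabilities, and compare calibration and net benefit with both scores in the held-out hospitals. Then validate it in a more recent cohort. A substantially higher AUC would probably require new information, such as oxygen requirement or serial measurements.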